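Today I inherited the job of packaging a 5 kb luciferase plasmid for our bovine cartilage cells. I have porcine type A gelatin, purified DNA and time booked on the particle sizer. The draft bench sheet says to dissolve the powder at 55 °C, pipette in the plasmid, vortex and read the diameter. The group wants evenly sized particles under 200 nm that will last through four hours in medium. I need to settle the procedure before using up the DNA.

The sheet is missing a cooling step. Followed literally, it puts DNA into hot gelatin, and I should expect about double the diameter and far poorer uniformity. I can see the appeal, since loose, hot chains sound ideal for wrapping a plasmid. Perhaps compact packing actually needs the helices that gelatin loses above about 40 °C, though that is unproven. Here is what I will do.

1. I will dissolve the gelatin at 55 °C in purified water, around pH 6, without salt.
2. I will hold the gelatin and the 100 µg/mL plasmid in a 37 °C bath until both have reached that temperature. This is the step I must not rush.
3. I will prepare gelatin at 2–10 mg/mL to cover mass ratios of 20:1 to 100:1, since its concentration equals the ratio times the DNA concentration.
4. I will add DNA to an equal volume of each 37 °C solution and vortex on maximum for one minute.
5. I will read size, polydispersity and zeta potential, looking for 150–200 nm, an index near 0.2 and a slight charge of either sign. I cannot interpolate, because a neutral, aggregating ratio may lie between two good ones.
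6. I will give the finished particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. Heat is useful by then, probably because cycling gels the complexes, and I avoid crosslinkers that could bond to the DNA.
7. I will count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C. Even with cycling, I may lose more than half.

The evidence is narrow, covering one gelatin, with cycling supported only at 30:1. I will therefore check mixing temperatures on our lot, including room temperature, which may do about as well.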